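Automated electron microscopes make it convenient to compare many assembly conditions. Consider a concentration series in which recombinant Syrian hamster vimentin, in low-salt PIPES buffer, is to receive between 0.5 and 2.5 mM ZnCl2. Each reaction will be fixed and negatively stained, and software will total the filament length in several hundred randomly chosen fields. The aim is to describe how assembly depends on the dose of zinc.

Collecting more fields cannot reveal structures that the grid does not carry. Zinc makes this vimentin associate reversibly and form long, thick fibres on glass, while negative staining shows just a little heterogeneous material. Automated totals would therefore give a misleading impression of poor assembly.

The appropriate specimen is a reaction assembled on a slide and left unwashed. For each dose, mix 5 µL of 10 µM protein on the glass with 5 µL of ZnCl2 at twice the final concentration. Cover it, allow 15 minutes at room temperature, and examine it by differential interference contrast. Fibres form at both 0.5 and 2.5 mM.

Sedimentation supplies the supporting measurement. Incubate each mixture for 1 hour, centrifuge at 100,000 g for 30 minutes at 4 °C, and divide the protein in the pellet by the total in pellet and supernatant. This fraction includes both aggregates and filaments. Plot it against zinc concentration as the measure of association, and use the slide images to describe morphology at each dose.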